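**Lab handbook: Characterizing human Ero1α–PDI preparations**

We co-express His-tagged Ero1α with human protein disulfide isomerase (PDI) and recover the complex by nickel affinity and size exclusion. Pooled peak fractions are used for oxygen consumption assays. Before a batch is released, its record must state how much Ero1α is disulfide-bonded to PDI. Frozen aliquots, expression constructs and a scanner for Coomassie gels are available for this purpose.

Never enter a nonreducing gel value alone. Even after N-ethylmaleimide (NEM) blocking, it can miss most of the linkage. PDI's resolving cysteine appears to be sheltered in the folded complex, leaving it free to cut the bond on denaturation. Steps 1 and 4 matter most.

1. **Establish the molar ratio on a reducing gel.** Correct band intensities for protein size. This measures association whether or not the bond survives.
2. **Block and denature.** Use 20 mM NEM for 10 minutes at room temperature, then nonreducing SDS buffer at 95°C for 5 minutes. Stronger or longer blocking does not rescue the bond.
3. **Quantify equally loaded lanes.** Apparent linkage equals 1 − (nonreduced Ero1α monomer ÷ reduced Ero1α monomer). A value far below the associated fraction suggests cleavage.
4. **Process the PDI C400A complex in parallel.** It lacks the relevant resolving cysteine, so expect mostly linked material. If Ero1α folds poorly, co-express another isomerase that does not co-purify.
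5. **Test the other active site separately.** Accept only mutant adducts that migrate like wild type, because altering the wrong site can capture a non-native species.
6. **Mutate Ero1α's suspected linking cysteine.** Stable protein that no longer brings PDI along indicates that association probably depends on the bond.
7. **Record the wild-type result as a lower bound.** List the ratio and C400A result with it. C400A may stabilize a normally brief linkage, so it supplies neither exact occupancy nor a conversion factor.

If no mutant is available, try acid quenching before denaturing alkylation, or add SDS buffer containing 50 mM NEM and heat immediately. Neither is established as quantitative here, so a low reading still cannot demonstrate noncovalent binding. Burial itself is inferred from trapping and mutagenesis rather than from a structure.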